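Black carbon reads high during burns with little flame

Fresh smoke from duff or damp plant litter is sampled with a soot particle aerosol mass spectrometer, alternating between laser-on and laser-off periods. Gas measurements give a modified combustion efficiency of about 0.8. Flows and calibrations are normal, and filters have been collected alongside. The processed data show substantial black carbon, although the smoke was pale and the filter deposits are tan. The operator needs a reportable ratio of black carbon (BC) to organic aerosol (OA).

A result based on every carbon cluster can overstate BC about tenfold in this smoke. The 1064 nm laser probably chars organics, and C₅⁺ and larger ions can supply some nine tenths of the cluster signal. The common C₁⁺–C₅⁺ sum also fails, because C₅⁺ is the largest part of the excess. Neither laser-off subtraction nor improved fitting removes ions that the laser creates. The essential fix is to stop at C₄⁺.

1. Fit the clusters through C₂₅⁺ at high resolution, separating C₅⁺ from C₂H₄O₂⁺ at m/z 60.

2. Assign only C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48) to BC in all burns, including flaming ones. Organics interfere at C₁⁺, so estimate it as C₃⁺ times your calibrant's C₁⁺/C₃⁺ ratio.

3. Calculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE) from nitrate-equivalent masses. CE is collection efficiency, and RIE is relative ionization efficiency, derived from those same four ions.

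4. Divide by OA from the same laser-on periods. Laser-off OA tends to be lower and can inflate the ratio.

5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. Expect roughly a third or less for flaming. A value nearing 0.9, with strong C₅⁺, suggests the artifact.

6. Obtain thermal-optical elemental carbon (EC) and organic carbon (OC) across your burn conditions. Subtract adsorbed vapor from OC using a quartz filter behind Teflon. Compare both four-ion and full-sum BC/OA with EC/(1.8 × OC), replacing 1.8 with your own OA/OC if measured. Both should roughly match for flaming, but only the four-ion ratio for smoldering.

The filter check matters because support comes from few burns on one instrument, covers the ratio rather than absolute BC, and does not prove charring. A single-particle soot photometer is less independent, since its laser may char organics too. Do not transfer the cutoff unchecked to fullerene-rich soot, whose large clusters are real.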